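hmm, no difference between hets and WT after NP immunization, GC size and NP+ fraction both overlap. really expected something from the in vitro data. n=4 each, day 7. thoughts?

My best bet is that one allele is enough in vivo, at least for those readouts. Hets often look normal, and strong immunization can cover a defect that shows up in culture. Still, four per group only detects large effects, and day 7 is early for differences in selection or GC maintenance.

First check that the protein is actually reduced in het B cells, ideally GC cells. If it's near WT, move to a full or conditional knockout. Also look through your existing files for whatever best matches the in vitro phenotype, such as IgG1 switching, plasmablasts or dark and light zone balance, if you stained for them.

If expression is down, I'd repeat at days 14 and 21 with about eight sex-matched littermates per group. Save serum and compare IgG1 binding to low and high density NP-BSA (roughly NP2 and NP25), since affinity can differ while the NP+ fraction stays flat. If the culture effect appeared only with weak stimulation, try a lower antigen dose too, around 10 µg.

The most sensitive test of fitness is a 50:50 mixed marrow chimera with congenically marked WT cells, alongside WT:WT controls. Immunize after eight weeks and compare the het share of GC and follicular cells within each mouse. If hets hold their own there, I'd accept that one copy suffices to compete with WT.

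If you suspect altered competition between specificities, dense conjugates may hide it, even in chimeras, because NP already dominates. For that, try NP3-OVA and NP9-OVA, check that dominance flips between them in WT, and compare genotypes on the ratio of NP to OVA binders in day 8 GCs.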